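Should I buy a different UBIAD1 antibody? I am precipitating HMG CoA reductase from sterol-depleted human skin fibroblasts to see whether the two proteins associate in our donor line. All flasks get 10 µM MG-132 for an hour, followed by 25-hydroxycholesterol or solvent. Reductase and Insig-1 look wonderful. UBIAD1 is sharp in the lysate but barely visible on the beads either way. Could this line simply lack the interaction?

Your antibody sees UBIAD1 in lysate, so try dropping the MG-132 first. That pretreatment can reduce UBIAD1 binding while preserving reductase and increasing bound Insig-1, which makes a misleading blot look trustworthy. The effect is not well documented or explained, so keep a solvent and sterol pair with the drug beside a new pair without it.

Let a short incubation save your bait. After 16 hours in 10% lipoprotein-poor serum with 10 µM compactin and 50 µM mevalonate, give solvent or 1 µg/ml 25-hydroxycholesterol in the same medium for 45 minutes at 37°C. Add no geranylgeraniol or further mevalonate. Extract cold in 1% digitonin plus protease inhibitors, and set aside some sterol-treated lysate for control IgG. You will lose some reductase, so seed extra flasks.

Express each partner band, minus background, relative to the reductase pulled down. Without inhibitor, look for both Insig-1 and UBIAD1 to rise with sterol. Your present blots describe only proteasome-inhibited cells and cannot show that the line lacks the interaction.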